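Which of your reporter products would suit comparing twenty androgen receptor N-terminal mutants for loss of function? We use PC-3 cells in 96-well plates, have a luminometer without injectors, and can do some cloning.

I'd use a glow-type dual-luciferase assay with an androgen-responsive firefly reporter. I don't represent a supplier, but Promega's Dual-Glo is a standard choice: you add it directly to the wells, and the signal lasts about two hours, so you don't need injectors. Pair it with a multimerised androgen response element or probasin-based ARR3 reporter and a weak Renilla control such as TK-Renilla.

Make the mutants in full-length receptor, all in the same backbone. PC-3 cells have little or no endogenous receptor, so background should be low. Seed about 10,000 cells per well in white plates, using phenol red-free medium with 5% charcoal-stripped serum. Start with 70 ng of reporter, 10 ng of receptor plasmid and 5 ng of Renilla per well. The next day, add vehicle or 1 nM R1881 (or 10 nM DHT), and read 24 hours later.

Titrate wild-type plasmid from about 1 to 25 ng first and choose a dose below the plateau, because excess receptor hides partial defects. Twenty mutants in triplicate, with and without hormone, fit on two plates with wild type, empty vector and an inactive control on each. Repeat on three separate days, and check that hormone isn't shifting the raw Renilla counts.

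Blot any weak mutants to exclude poor expression, using an antibody whose epitope you haven't altered, since many recognise the N-terminus. Retest hits across a hormone dose range and on a PSA enhancer and promoter reporter, because defects in the interaction between the N and C termini can depend on the promoter.

If transfection is poor and the control signal is weak, Nano-Glo Dual-Luciferase with a NanoLuc control is more sensitive and also works without injectors. If you want to measure N-terminal activation on its own, fuse that domain to the Gal4 DNA-binding domain and use a UAS reporter, although this will miss defects that need the rest of the receptor.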